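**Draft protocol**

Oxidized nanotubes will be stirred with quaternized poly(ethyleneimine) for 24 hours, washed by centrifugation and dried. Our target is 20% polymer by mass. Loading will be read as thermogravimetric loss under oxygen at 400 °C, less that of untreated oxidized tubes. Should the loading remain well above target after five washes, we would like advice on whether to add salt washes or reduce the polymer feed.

**Comments**

Before changing the preparation, consider that your assay pools all losses under one name. A pooled signal runs high if an additional source is present in the sample but inactive or missing in the blank. Yeast complex I assays suffer this way: a co-purifying enzyme consumes the same NADH, making inactive mutants look active, while enzyme-free blanks stay quiet.

Your additional source is probably tube carbon, which appears to burn early once it carries this polyamine. The untreated tubes cannot mimic that. Apparent loading can be two to three times the truth, so you might strip polymer from a batch that was already on target. Quantify by nitrogen first:

1. Wash out free polymer and nitrogen-containing reagents, and dry thoroughly.
2. Obtain replicate CHN analyses of the product, the starting tubes and the exact polymer derivative applied.
3. Confirm that the nitrogen increase clearly exceeds the scatter.
4. Using nitrogen mass percentages, calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes).
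5. Alter the washing or feed only if this value misses 20%.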